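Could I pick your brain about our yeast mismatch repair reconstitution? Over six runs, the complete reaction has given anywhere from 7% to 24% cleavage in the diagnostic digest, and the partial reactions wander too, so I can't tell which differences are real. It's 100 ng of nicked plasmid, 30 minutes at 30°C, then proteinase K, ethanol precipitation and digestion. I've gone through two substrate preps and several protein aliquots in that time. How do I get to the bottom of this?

I'd suspect the changing protein aliquots and substrate preps first, then the workup. Check whether your six results group by either, then run one experiment from a master mix:

- Compare two protein sets against both substrates in triplicate. If activity follows the proteins, swap them individually, then switch to single-use aliquots.
- If it follows the substrate, check concentration, nicking and no-protein background, then commit to one large prep.
- Split one larger stopped reaction into three workups, alongside a fully cleavable homoduplex. Scatter here implicates residual ethanol, SDS or proteinase K, so try column cleanup.

If everything agrees, look at daily setup, especially salt from protein buffers. From then on, subtract background and normalize partial reactions to that day's complete reaction, trusting differences that hold across three runs.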